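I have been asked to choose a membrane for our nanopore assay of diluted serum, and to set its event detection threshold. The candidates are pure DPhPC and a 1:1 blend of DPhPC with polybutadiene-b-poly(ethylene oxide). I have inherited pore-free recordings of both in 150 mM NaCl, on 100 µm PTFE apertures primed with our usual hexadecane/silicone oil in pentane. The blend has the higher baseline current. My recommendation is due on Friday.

Before I rank these, I need to know that each membrane had a fair chance to seal. Sharing a primer looks like good control, but this hybrid is reported to leak with silicone oil and to seal with hexadecane alone. DPhPC accepts either. I could end up rejecting the more serum-tolerant membrane, or fitting a threshold to an avoidable leak.

Re-forming the membranes would leave the same oil at the rim, so I will take a fresh film and a silicone-free chamber. I will apply a drop of 4% v/v hexadecane in pentane, wait two minutes, form each membrane and let it settle for five to ten minutes. From steady currents I will calculate G = [I(V) − I(0)]/V, aiming below 0.1 nS, and check capacitance to rule out an oil plug.

The evidence is qualitative and covers one short copolymer, so I will also run both compositions on both primers, with several independent membranes each. If only the blend on silicone oil leaks, the pairing is at fault. My recommendation and threshold will come from properly sealed membranes, subsequently tested in serum.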